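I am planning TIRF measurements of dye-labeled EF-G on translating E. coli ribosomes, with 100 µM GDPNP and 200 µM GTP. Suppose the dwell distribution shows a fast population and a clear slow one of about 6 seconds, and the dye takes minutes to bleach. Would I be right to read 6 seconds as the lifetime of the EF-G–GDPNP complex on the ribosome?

Your buffer contains GTP alongside the analog, so 6 seconds describes that particular mixture. EF-G stalls can lengthen severalfold as the GDPNP share rises, probably because the bound factor escapes by slowly swapping analog for GTP. Even an excellent fit at one ratio cannot reveal this.

Repeat at 225 µM GDPNP and 75 µM GTP under the same illumination, leaving both the slow lifetime and its fraction free. Consider a common value only if one lifetime fits both sets well. Until then, write "6 seconds at 100 µM GDPNP and 200 µM GTP" and do not call it intrinsic.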